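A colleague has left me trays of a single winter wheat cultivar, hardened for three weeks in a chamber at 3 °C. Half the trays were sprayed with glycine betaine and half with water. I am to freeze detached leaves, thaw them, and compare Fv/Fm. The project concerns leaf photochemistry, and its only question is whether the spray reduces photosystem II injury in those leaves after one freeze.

Chamber-hardened wheat gives me a moment's pause. When leaf fluorescence stands in for the winter survival of different accessions, freshly hardened material can rank them badly. That job calls for undamaged field leaves taken in late winter, after prolonged frost.

Here, however, nobody is predicting survival. Photosystem II injury in these very leaves is the outcome, and Fv/Fm is a standard measure of it. I can proceed as planned.

I will bag leaves from every tray with ice, randomize the bags within the same freezer run, and keep matching unfrozen leaves cold and dark. After thawing and 30 minutes of dark adaptation at room temperature, I will measure minimum and maximum fluorescence and calculate Fv/Fm = (Fm − Fo)/Fm.

For each tray, I will subtract the frozen mean from the unfrozen mean, then compare those declines between sprays, with trays as replicates. A smaller decline with glycine betaine would support protection of photosystem II under these conditions, and that is the claim I would write up.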